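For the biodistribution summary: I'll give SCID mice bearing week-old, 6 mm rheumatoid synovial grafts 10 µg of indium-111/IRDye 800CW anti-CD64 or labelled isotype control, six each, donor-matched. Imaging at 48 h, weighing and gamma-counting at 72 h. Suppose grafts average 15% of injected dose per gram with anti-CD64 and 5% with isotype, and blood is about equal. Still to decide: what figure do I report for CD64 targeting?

Your injected antibody first circulates, with some lost to liver and spleen, and then reaches the graft in blood and leaks into its interstitium. Inflamed, newly vascularised tissue could therefore hold counts without any CD64 binding. However, the isotype takes the same route, and blood levels are about equal. For delivery alone to explain 15 versus 5, the anti-CD64 grafts would need roughly three times the blood content or leakage, which is implausible with matched donors and graft sizes.

Once in the tissue, the control could itself be captured, because CD64 is the high-affinity IgG receptor and SCID mice have almost no IgG to compete for it. This depends on subclass. Mouse IgG1, the usual format of anti-human CD64 clones, binds it poorly, so little specific signal would be subtracted. Mouse IgG2a or human IgG1 binds well, and part of the control's 5% would then be CD64-mediated. With comparable background in both groups, the CD64-dependent uptake would lie between about 10 and 15%, so the targeting conclusion would survive.

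After binding, some antibody is internalised and degraded. Chelated indium largely stays in the cells, so the counts include antibody captured earlier as well as antibody still on the surface. That is legitimate targeting, although it cannot be read as receptor density. Any indium released to transferrin should contribute similarly in both groups, and counting against dose standards corrects for decay before you divide by graft weight.

I would report 10% of injected dose per gram above isotype at 72 hours, alongside the raw 15% and 5%, the threefold ratio and the blood values. Take this from the gamma counts, keeping the 48-hour images as evidence of localisation. State the subclass, and if it is one that binds CD64 through its Fc, describe the 10% as a conservative estimate.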